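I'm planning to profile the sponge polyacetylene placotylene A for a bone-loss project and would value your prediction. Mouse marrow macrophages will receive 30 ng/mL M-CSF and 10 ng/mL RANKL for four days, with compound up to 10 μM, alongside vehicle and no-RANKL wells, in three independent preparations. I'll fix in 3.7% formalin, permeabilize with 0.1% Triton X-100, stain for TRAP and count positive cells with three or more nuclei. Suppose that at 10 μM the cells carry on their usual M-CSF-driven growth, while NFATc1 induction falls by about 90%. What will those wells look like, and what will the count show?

In this culture, M-CSF keeps the macrophages alive and dividing, while RANKL induces NFATc1, which switches on TRAP and fusion genes such as DC-STAMP. NFATc1 also amplifies its own expression, so a 90% loss should leave most cells short of the level needed to differentiate and fuse.

A low count could also come from killing the precursors, but that would require fewer cells, and yours grow normally at 10 μM. Toxicity therefore doesn't explain it, and there will be plenty of neighbours available for fusion.

The treated wells should be well covered with small, mononuclear macrophages, mostly TRAP-negative or faintly stained, with perhaps an occasional small multinucleated cell. They will look much like the no-RANKL wells, whereas vehicle wells will contain many large, spread, red-purple osteoclasts. Your count of TRAP-positive cells with three or more nuclei should fall to a small fraction of vehicle, probably near zero, in all three preparations, reflecting a block of RANKL-driven differentiation.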